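Dear colleague,

Whenever success takes several steps, evidence from the first will make things look better than they are. People who tag bacterial spores from a plasmid find that almost all retain its drug resistance, while many never fluoresce. Nobody knows why, but carrying a gene is well short of displaying its product.

Plant geneticists meet this when judging DNA repair. Chromosomes that seem sound in the first meiotic division can fall apart in the second, probably because they were splinted by their sister copies. In each case the check comes before the step that can fail. That brings me to your proposal.

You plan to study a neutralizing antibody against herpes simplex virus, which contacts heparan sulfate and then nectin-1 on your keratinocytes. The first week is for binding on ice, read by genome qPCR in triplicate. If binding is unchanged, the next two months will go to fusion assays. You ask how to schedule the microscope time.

Those two months hang on an equally early check. Genomes on cold cells, like the resistance marker, show that something has arrived, and warming may be the test of whether it holds, as the second division is. If ice mainly reveals the heparan sulfate contact, you could miss an attachment defect and attribute everything to fusion.

Unchanged cold binding would not establish that attachment is spared. With cytomegalovirus, an inhibitor can do nothing on ice yet halve retention at 37°C. For your virus this is only a suspicion, so book a warm comparison first. Start with 20 minutes of exposure at 37°C and 100 minutes in fresh medium with antibody, sampling earlier too in case of degradation. Count all particles without protease stripping. Since qPCR cannot score penetration, image separately labelled capsids and envelopes. Commit the two months if warm totals stay normal while penetration falls.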